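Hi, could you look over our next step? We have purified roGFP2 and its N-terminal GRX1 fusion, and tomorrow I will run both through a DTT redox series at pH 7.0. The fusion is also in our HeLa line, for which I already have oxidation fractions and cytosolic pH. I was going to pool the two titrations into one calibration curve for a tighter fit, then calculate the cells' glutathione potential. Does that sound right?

Fit the two proteins separately. Glutaredoxin is a catalyst, but tethering it to roGFP2 can change the stability of the sensor's disulfide. Expect midpoints near −290 mV for the fusion and −278 mV for free roGFP2. That gap has limited support so far, so repeat your titrations, and believe it if it reproduces. Use only the fusion's midpoint, E°′, for your cells: E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), in mV at 25 °C, where OxD is the oxidized fraction. Pooling would bias your answer toward oxidation.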